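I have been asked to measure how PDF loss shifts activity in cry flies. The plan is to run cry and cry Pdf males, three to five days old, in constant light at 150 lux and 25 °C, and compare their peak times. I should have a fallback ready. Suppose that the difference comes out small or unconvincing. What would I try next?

Adding flies is tempting, but I would still be looking at one arbitrary level of a stimulus. An effect that changes sign along a range can look feeble or erratic partway along, and a larger sample won't expose what lies on either side.

My range is brightness. The cry controls are nearly indifferent to it, but cry Pdf flies peak late in dim light and early in bright light, for no established reason. I can't predict 150 lux, but it may fall in the changeover, and I could dismiss a large phenotype.

My next move, and really my first, should be about 30 flies per genotype at each of 30, 300 and 1,000 lux, metered at the tubes. I'll take cosine peaks on day two, before the rhythms fade, and fill in intermediate levels if phases jump by nearly twelve hours. Then I'll repeat the series, and name a general direction only if every intensity agrees.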